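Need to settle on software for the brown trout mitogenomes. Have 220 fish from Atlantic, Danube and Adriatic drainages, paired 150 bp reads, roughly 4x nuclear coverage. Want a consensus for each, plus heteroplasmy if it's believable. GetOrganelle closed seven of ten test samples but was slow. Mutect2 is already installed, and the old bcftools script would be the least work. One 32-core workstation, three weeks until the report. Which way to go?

Go with Mutect2 in mitochondrial mode, which gives you consensus variants and heteroplasmy from one workflow.

1. Map to the brown trout mitogenome with BWA-MEM, then realign only the matching pairs to the full assembly, mitochondrion included. This diverts many reads from nuclear copies without days of whole-genome alignment.
2. Mark duplicates and run Mutect2 and FilterMutectCalls, both in mitochondrial mode. Use a reference shifted by 8 kb for the junction, and run about eight fish at once if memory allows.
3. Build consensuses from majority alleles, masking depth below 10x and unreliable control region repeats. Check them against your seven GetOrganelle assemblies before launching all 220.
4. Remap each fish to its own consensus, with gaps filled from its own lineage, before counting heteroplasmy or rejecting samples. Lineages distant from the reference can show false mixed sites despite high depth and strict filters, which could masquerade as a drainage effect. Compare counts before and after to see how much this matters in your trout. Start at 10% frequency and 200x depth, with support on both strands. Distrust sites recurring across many fish, and suspect contamination when minor alleles match another haplotype.

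Check mitochondrial depth on the ten test fish first, since it depends heavily on tissue. If it is mostly below 100x, or Mutect2 isn't running smoothly by the end of week one, use the bcftools script with haploid calling, a reference from each fish's lineage and the same mask, and report consensuses only. Keep GetOrganelle for the few fish with odd coverage.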